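Dear student,

Would you expect discarding poor data to make a model look worse? Ecologists testing maps of a species' ancient range sometimes drop fossil sites with few identified species. Those sites can lie mostly where the map correctly predicts absence, so easy successes vanish and some scores fall. A rule aimed at one nuisance takes other things with it. That brings me to your question.

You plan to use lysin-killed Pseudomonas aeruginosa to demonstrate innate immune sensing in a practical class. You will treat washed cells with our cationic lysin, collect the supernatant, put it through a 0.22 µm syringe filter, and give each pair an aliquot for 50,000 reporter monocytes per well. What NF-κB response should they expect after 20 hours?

You too have an exclusion rule, and it will reject everything that meets its criterion, wanted or otherwise. The ecologists exclude by species count and lose correct predictions. You exclude by size and may lose your stimulus. Only the logic is shared, but your class could go home believing that monocytes ignore dead bacteria.

The size of the loss has to be learned at the bench. On limited evidence, filtration can reduce a roughly sixfold response to baseline, possibly because the active material sits in clumps held by lysin. So hand out unfiltered supernatant, well resuspended. Beforehand, plate 100 µL with the lysin neutralized and incubate at least overnight at 37°C. If anything grows, strengthen the treatment. Give the students filtrate only to run alongside it.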